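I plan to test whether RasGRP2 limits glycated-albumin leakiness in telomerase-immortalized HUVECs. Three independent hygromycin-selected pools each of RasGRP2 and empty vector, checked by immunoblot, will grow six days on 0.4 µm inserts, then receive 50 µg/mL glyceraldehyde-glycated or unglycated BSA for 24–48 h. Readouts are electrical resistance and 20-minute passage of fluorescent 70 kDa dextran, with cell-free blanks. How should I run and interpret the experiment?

Immortalization and selection could shift baseline tightness, but both arms share that history, and three independent pools guard against clonal quirks. Telomerase-immortalized HUVECs generally retain endothelial junctions, and your vector arm will show directly whether they respond to glycated albumin, so the model suits this question.

Run all four conditions together with replicate inserts, confirming that resistance has plateaued by day six. Measure it before treatment and at 24 and 48 hours, at a consistent temperature. Subtract the blank, multiply by membrane area, and report both absolute values and change from baseline. Add dextran last, keeping fluid levels equal, and quantify passage against a standard curve and the cell-free inserts. Average inserts within each pool, giving three biological replicates per construct, and test the construct-by-treatment interaction.

If glycated BSA lowers resistance and increases dextran passage in vector cells, and both changes are smaller with RasGRP2, conclude that RasGRP2 overexpression limits the induced leak in these cells. Equal changes in both would argue against protection.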